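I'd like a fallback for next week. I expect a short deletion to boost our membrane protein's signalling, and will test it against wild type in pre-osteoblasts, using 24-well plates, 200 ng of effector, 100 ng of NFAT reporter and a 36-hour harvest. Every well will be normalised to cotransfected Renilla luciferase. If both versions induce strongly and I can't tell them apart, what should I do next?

Most people would blame uneven transfection, but your Renilla normalisation already allows for that.

I'd look at how much protein you're supplying, and for how long. Flooding cells with one component often makes mutant and normal forms behave alike. People imaging hepatitis B core protein find that too much accompanying polymerase keeps nuclear mutants in the cytoplasm, where wild type sits, possibly by tying them up in complexes.

In your wells the excess would be the membrane protein. Two active versions can converge within 24 hours, probably by saturating the response, and conceal a difference of around threefold. You could abandon a correct hypothesis on that tie.

Try catching them while the signals are still growing. Drop to 100 ng of effector and lyse about 9 hours after the mix goes on, even if the pathway is indirect. With spare cells, also test roughly 6, 12, 25, 50 and 100 ng at 24 hours, making up the DNA with neutral plasmid, since one halving may not suffice. Blot matching wells. If the deletion is more potent, you should see a gap early and at low doses despite equal protein.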